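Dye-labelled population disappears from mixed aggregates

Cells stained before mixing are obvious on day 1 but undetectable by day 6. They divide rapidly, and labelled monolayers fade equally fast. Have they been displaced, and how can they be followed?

They are most likely still there and have diluted the dye. Each division roughly halves the signal, so five or six divisions leave about 2 to 3%, before any leakage. Equally fast fading in monolayers shows that you don't need displacement to explain it, although the dye can't tell you where the cells ended up.

For the next attempt, I'd use a label that the cells keep making:

1. Transduce that population with a lentiviral nuclear reporter such as H2B-GFP or H2B-mCherry, since nuclei are easy to count in aggregates. Use an EF1α or CAG promoter, as CMV often silences, particularly in stem cells.
2. Aim for about 30% transduction, then sort or select a pool that is over 95% positive. Allow two to three weeks, and check that it grows normally and stays bright for a week without selection.
3. Mix at your usual ratio, with labelled-only and unlabelled aggregates as controls, and image on days 1, 3 and 6. Use confocal imaging with clearing, or cryosections, because signal drops off beyond roughly 50 to 100 microns and buried cells can look absent.
4. Dissociate some aggregates at each time point for flow cytometry with counting beads, and check the medium for shed cells. Steady or rising numbers with a changed position indicate sorting, a falling share with rising numbers means they are being outgrown, and falling numbers indicate death or shedding.

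The quickest answer from your existing aggregates is to fix them in 4% paraformaldehyde, section them and stain for a marker unique to that population. Species-specific antibodies or a Y chromosome probe also work if the populations differ in species or sex.

If you can't modify the cells, use that staining on a fixed time course and trust the dye only for the first two or three days. Labelling the partner population is another option if it divides slowly. Avoid simply loading more dye, since doubling it buys only one division and can be toxic.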